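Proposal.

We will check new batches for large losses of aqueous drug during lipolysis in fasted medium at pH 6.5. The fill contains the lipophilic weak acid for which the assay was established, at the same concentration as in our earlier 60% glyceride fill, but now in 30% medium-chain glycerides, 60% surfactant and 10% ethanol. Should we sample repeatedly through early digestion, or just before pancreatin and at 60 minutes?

Review. The shorter schedule leaves a long gap after the trigger, and such gaps are risky if something can fall and recover inside them. With 60% medium-chain glycerides, this acid does so. It is highest during dispersion, moves into dense oil and precipitate within about 5 minutes of digestion, and partly returns by the endpoint.

That hidden trough depends on a temporary phase taking up much of the drug. Your proportions are the reverse, with 60% surfactant and 30% lipid. At that composition this acid forms no dense oil, and digestion lowers its aqueous concentration only slightly.

I support the two-sample schedule. Collect just before enzyme and at 60 minutes, inhibit lipase, centrifuge identically, and compare the batches after correcting for dilution by enzyme and titrant.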